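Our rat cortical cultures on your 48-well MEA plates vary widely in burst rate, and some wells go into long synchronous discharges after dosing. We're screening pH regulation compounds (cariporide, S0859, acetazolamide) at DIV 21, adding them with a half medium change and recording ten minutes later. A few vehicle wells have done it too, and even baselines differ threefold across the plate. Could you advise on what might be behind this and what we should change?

The half medium change is the likeliest cause, since vehicle wells do it too. Fresh medium and CO2 loss disturb pH, temperature and nutrient levels, and ten minutes is too short for recovery.

- Feed 24 hours beforehand, then dose by gently adding a tenth of the well volume, made up in warm, CO2-equilibrated conditioned medium. Match DMSO throughout, ideally at 0.1% or less.
- Record at 37 °C under 5% CO2, because alkaline drift promotes bursting. Settle the plate for 20 minutes, record a 20-minute baseline, and follow dosing for an hour. Keep the bicarbonate, which the pH effects of S0859 and acetazolamide depend on.
- If outer wells are worst, suspect evaporation. Compare edge and centre osmolality and keep the plate humidified.

To separate these, compare untouched wells, mixing alone, a small vehicle addition and your half change on one plate. Discharges only after the half change implicate the medium, discharges after mixing implicate handling, and discharges in untouched wells point to the environment or culture. If they persist, check for clumping and try DIV 14 to 18.

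If discharges cluster in S0859 wells, suspect disinhibition, as it can block GABA-A receptors within minutes at 50 µM. Lower doses are uncertain, so patch-test isoguvacine responses at yours and include gabazine wells for comparison. Confirm any hit by transporter knockdown before attributing it to pH regulation.

Threefold baseline differences are common at DIV 21. Normalise each well to its own baseline, exclude quiet or already discharging wells before dosing, and balance treatments across positions, using six wells per condition and three preparations. Track burst duration too, as long discharges can lower the burst rate.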